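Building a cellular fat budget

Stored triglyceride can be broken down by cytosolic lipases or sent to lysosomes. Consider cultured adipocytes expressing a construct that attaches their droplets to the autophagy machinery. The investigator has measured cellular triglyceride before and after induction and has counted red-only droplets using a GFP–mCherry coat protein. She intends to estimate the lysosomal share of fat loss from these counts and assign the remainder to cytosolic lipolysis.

That subtraction credits every missed delivery to cytosolic lipases. Lipid-laden lysosomes may become too weakly acidic to quench GFP, particularly after induction, and may expel their contents.

Locate droplets by three-dimensional LAMP1 enclosure, then determine what proportion of enclosed droplets appear red-only in each condition. Wherever that proportion is low, use enclosure counts. Add an export term by measuring triglyceride in serum-free medium after about six hours, with surface LAMP1 as supporting evidence. Snapshots show residence, so they cannot close the budget alone. Evidence for these effects comes mainly from engineered cell lines.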